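Microbiologists would naturally take normal growth of a receptor mutant to mean that the receptor is dispensable. But with too little iron chelator in the plate, bacteria feed on the iron carrier transferrin without its receptor, probably because another transporter collects escaped iron.

Likewise, human cells lacking COSMC, the supposedly essential helper of a sugar-building enzyme, can still stain faintly for its product, probably thanks to a related helper. Output that survives needn't have arisen the usual way.

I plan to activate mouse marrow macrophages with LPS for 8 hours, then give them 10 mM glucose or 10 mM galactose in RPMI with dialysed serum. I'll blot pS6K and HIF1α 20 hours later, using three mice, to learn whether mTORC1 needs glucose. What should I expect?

My blot records an endpoint without showing what sustains it, so any backup would shrink the apparent role of what I remove. Here respiration could cover for glycolysis, like the spare transporter or helper, and I'd underestimate the need for glucose.

In activated dendritic cells, galactose sustains enough respiration to keep the energy sensor AMPK off and mTORC1 on, although HIF1α disappears. I suspect that macrophages will also keep pS6K and may lose HIF1α, but that needs testing.

Since galactose can't be assumed to mimic shortage, I'll add 2, 1 and 0 mM glucose without substitute sugar, check viability, and blot pACC for AMPK activity. If pACC rises and pS6K falls only in those wells, galactose is hiding the dependence.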